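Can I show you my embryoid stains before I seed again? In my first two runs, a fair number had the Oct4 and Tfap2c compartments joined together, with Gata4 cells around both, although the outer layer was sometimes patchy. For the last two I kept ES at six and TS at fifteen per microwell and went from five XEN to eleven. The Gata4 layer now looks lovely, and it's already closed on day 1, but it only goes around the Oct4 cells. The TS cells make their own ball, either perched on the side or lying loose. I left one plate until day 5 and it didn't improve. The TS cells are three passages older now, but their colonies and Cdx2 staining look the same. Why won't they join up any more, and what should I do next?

The extra XEN cells are the likeliest cause, so I'd go back to about five. XEN cells tend to bind ES cells more strongly than TS cells do. Five are too few to cover the ES cluster early, so TS can attach before XEN spreads over both, whereas eleven can seal it and shut TS out. That fits the closed layer on day 1, and waiting didn't help because sorting largely ends within a day. Three more passages are a weaker suspect, given the unchanged colonies and Cdx2.

This dose effect may not hold for every line, so check it in yours. Keep six ES and fifteen TS, and compare five, eight and eleven XEN added together, using the same suspensions. Add a fourth condition in which ES and TS go in first and eleven XEN follow once the two have joined, roughly 12 to 24 hours later. That may give both the junction and full coverage, but is less certain. Add the XEN gently and evenly so you don't lift the aggregates out of their microwells.

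Include an ES plus TS well without XEN too. If these join, and reducing or delaying XEN restores joining, you have your answer. If they stay apart even without XEN, thaw earlier TS cells and use fresh FGF4 and heparin for their maintenance.

Score ES and TS contact on days 1 and 2, using a live dye in the TS cells if needed, then Gata4 coverage around both compartments on day 3. Patchy coverage on day 1 is normal, and even a good dose gives only a minority of correct structures. If no condition gives both contact and coverage, stay near five XEN, as a joined structure with some gaps is the more useful one.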